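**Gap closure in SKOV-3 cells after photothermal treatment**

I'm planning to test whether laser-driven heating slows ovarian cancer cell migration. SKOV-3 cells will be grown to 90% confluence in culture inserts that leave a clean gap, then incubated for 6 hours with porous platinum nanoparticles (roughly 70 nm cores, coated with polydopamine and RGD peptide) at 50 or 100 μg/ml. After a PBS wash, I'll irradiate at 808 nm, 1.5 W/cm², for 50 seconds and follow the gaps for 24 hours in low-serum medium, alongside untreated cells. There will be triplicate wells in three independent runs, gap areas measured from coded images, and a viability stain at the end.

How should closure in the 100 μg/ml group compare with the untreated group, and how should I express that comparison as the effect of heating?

Treated cells differ from untreated cells in carrying particles as well as being heated. Could the particles alone matter? RGD binds integrins that SKOV-3 cells use to crawl, and after six hours at 100 μg/ml, bound and internalised particles will survive washing. They could appreciably slow migration without killing cells, so the viability stain cannot exclude this.

Closure will probably be slower at 100 μg/ml, but that difference measures the combined treatment and cannot be expressed as the effect of heating. Add unirradiated particle wells at each dose, plus laser-only wells. Provided viability holds, report heating as the percentage-point difference in closure between irradiated and unirradiated particle-loaded cells, minus any laser-only effect.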